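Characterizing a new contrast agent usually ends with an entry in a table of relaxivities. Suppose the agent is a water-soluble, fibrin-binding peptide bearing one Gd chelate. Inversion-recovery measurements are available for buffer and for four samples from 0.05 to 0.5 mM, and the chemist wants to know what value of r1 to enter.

Calculate r1 separately at each concentration, after extending the series to cover about 0.02–2.5 mM Gd. Use r1 = [1/T1(sample) − 1/T1(buffer)]/c, with T1 in seconds, and replicate the blank and weakest samples. Enter one number only if the values agree within error. If they climb, tabulate them by concentration and take the dilute plateau for the unassociated agent. Peptide conjugates can apparently associate and tumble more slowly, even doubling r1, and one slope over a narrow range can conceal this while exaggerating the dilute value. How often this occurs is uncertain, so test every conjugate.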